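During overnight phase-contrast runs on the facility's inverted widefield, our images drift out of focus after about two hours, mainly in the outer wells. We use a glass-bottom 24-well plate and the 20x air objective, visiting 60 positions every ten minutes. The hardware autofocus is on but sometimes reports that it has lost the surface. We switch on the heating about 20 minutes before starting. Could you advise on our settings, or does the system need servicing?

This sounds like thermal drift combined with a plate that isn't quite flat, so I wouldn't book a service yet. Twenty minutes is too short for the stage and objective to equilibrate, and the outer wells may then slip beyond the autofocus search range.

- Preheat the enclosure for at least three hours. Give the plate 30 to 45 minutes on the stage before setting focus.
- Clean the underside, seat the plate flat and clamp it. Save a separate Z position for each field, with individual offsets if needed.
- Keep fields near well centres, since walls and glue can disrupt the reflection. Visit them in a snake pattern, slow the stage, and allow about half a second to settle.
- Check that the autofocus is set for glass and that any correction collar matches its thickness, usually 0.17 mm.
- Humidify the chamber and fill the spaces between wells with sterile water, because outer wells evaporate first.

To test this, run a fully warmed plate of fixed cells for four hours, logging Z. Drift that levels off is thermal. If particular wells still fail, rotate the plate 180 degrees: failures that follow the wells implicate the plate, while those staying at the same stage position implicate the insert or stage.

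Request servicing if it loses lock even at one warm, central position. Meanwhile, three to five Z planes, 3 µm apart, should rescue modest drift.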